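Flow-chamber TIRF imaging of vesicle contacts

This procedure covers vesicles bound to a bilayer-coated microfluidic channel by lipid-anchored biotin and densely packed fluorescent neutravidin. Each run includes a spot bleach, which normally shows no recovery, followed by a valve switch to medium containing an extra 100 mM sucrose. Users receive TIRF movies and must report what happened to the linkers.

A rushed report would call new dark spots broken bonds, although apparently immobile linkers can be displaced intact.

1. Film through the switch, because water blisters stretch bonds and drive them far harder than the diffusion that bleaching measures.
2. Inspect the periphery, because crowding confines small holes there.
3. Confirm domes with a lipid-dye confocal stack, because lifted membrane can leave the TIRF field.
4. Integrate background-subtracted, bleach-corrected linker intensity across the expanding contact. A stable total indicates displacement, while a drop suggests rupture. Repeat this every run, because conservation is only lightly documented.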